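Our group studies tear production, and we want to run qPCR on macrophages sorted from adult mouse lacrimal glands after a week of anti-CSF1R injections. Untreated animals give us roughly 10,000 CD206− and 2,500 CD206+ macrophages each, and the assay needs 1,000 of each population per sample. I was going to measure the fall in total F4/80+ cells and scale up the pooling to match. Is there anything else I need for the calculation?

Best answer: You need a separate survival estimate for each population. Four fifths of your macrophages are CD206−, so the total mainly follows them. An 80% overall fall could mean that both populations fell equally, or that the majority vanished and the minority stayed intact.

Unequal responses are possible even among cells that all depend on CSF1R to develop. In the adult submandibular gland, short treatment strongly reduces CD11c+CD206− macrophages, whereas CD206+ cells persist fairly well in some labs and decline sharply in others. The reason has not been tested, and neither outcome can be assumed for lacrimal tissue. Work it out for your gland as follows.

1. Confirm that your baselines are actual sorted yields from mice of the experimental age.

2. Draft the budget with heavy losses in both gates. Retained fractions of 0.05–0.2 are reasonable placeholders, although they are not predictions.

3. Multiply each baseline by its fraction. Divide your cell requirement, including a safety factor, by each product, round up, and keep the higher number. At 0.1 retention, you would recover 1,000 and 250 cells. A safety factor of 2 makes the target 2,000, requiring two and eight mice, so pencil in eight per sample.

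4. Run the full week of injections in a few animals alongside isotype controls. This step matters most. Obtain absolute numbers per gland for each gate, and substitute the treated-to-control ratios for your placeholders. Should CD206+ retention be 0.8 while the other stays at 0.1, two mice would do, with CD206− cells setting the limit. Avoid frequencies, because survivors gain share simply when their neighbours disappear.

5. Examine sections labelled for F4/80 and CD206 to see whether low recovery reflects real depletion or incomplete release.

Fix the pool size only after those checks. When you interpret the qPCR, remember that a population with preserved numbers may still have altered gene expression.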